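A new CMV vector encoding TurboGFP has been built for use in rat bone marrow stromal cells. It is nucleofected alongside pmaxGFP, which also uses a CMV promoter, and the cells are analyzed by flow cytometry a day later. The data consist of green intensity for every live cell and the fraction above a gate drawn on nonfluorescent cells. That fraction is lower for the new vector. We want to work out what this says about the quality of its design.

First put the identical TurboGFP insert, including its translation start context, into the kit backbone. The reason follows from how cells are counted. Signal is roughly autofluorescence plus expression multiplied by reporter brightness, and only signals above the gate count. A dimmer reporter therefore lowers percent positive at unchanged delivery, as TurboGFP does relative to its close relative in pmaxGFP. Call your vector's score A, the recloned control's B, and the original's C. Since A/C = (A/B) × (B/C), the original comparison mixes vector and reporter effects. Judge the design by A/B from equimolar, same-day transfections.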